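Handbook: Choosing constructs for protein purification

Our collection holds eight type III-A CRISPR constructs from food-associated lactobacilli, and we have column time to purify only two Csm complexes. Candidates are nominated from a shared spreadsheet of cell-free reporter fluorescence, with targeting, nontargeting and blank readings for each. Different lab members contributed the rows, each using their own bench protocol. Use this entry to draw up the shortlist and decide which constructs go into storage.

1. **Find out when each reporter was added before ranking anything.** Prior effector expression can mask Csm activity completely, despite enhancing Cascade repression. Simply sorting the spreadsheet may therefore rank protocols instead of complexes.
2. Mark negatives from delayed additions as unresolved. Do likewise for those relying on late targets or flanks complementary to the crRNA tag, since good complexes may fail there.
3. Retest with all plasmids introduced together and several early transcript targets. For comparability, use 1 nM effector construct and 0.5 nM reporter throughout, reading for 16 hours at 29°C.
4. Score endpoints as (targeting − blank)/(nontargeting − blank), with plain mix as the blank. Include a template-strand guide, which should score about one if recognition is RNA-specific.
5. Shortlist constructs that repress across three independent experiments, using Welch's t-test. Store the others as "unconfirmed," because other guides might work.
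6. Treat these settings as starting points, since they derive from few systems and guides. To check the timing, run a working guide on both schedules with separate nontargeting references.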